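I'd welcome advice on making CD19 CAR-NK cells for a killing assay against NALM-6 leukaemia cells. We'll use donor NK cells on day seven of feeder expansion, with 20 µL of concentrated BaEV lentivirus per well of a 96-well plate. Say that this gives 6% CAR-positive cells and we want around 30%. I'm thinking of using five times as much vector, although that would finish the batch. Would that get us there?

Probably not, as that increase only about doubles transduction. Keep your dose and bring the medium to 3 centipoise (cP) with methylcellulose. Expect roughly five to eight times the transduction, with no detectable change in viability or killing. An enhancer on top will add nothing.

Make a 3% solution of the 56 kDa grade in IMDM. Find the percentage giving 3 cP from published values, or by capillary viscometry at 37°C, using cP ≈ 0.69 × sample time / water time. Avoid going thicker, which reduces the benefit.

Each well needs 200 × target percentage / 3 microlitres of stock. Add 100,000 cells, your 20 µL of vector and IL-2 to 100 U/mL, making 200 µL altogether. Leave for 24 hours, wash with warm medium and resume expansion.

Include unthickened wells with the same donor and dose, and count live CAR-positive cells on day nine. Should the yields match, recheck the viscosity and try concentrations on either side. Once the gain holds across donors, make your assay cells this way.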